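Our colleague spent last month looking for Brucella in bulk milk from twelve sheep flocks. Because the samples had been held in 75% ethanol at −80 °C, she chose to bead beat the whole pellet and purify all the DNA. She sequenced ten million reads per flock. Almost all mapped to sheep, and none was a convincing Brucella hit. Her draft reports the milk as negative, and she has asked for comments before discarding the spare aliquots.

Total extraction is the choice most people would make, since ethanol damages membranes and seems likely to expose bacterial DNA to a depletion kit's nuclease. That reasoning gives up too early. Selective host lysis can still enrich Brucella from milk stored this way, often tenfold or more. Without it, sheep DNA can crowd out a scarce organism entirely, so these negatives say little.

She should keep the spares and repeat the work with HostZERO. For each flock, she should pellet 4 mL at 16,000 × g, carefully remove all the ethanol, and take the pellet up in 200 µL of PBS. Host lysis and digestion must finish before the 3 minutes of bead beating at 50 Hz in a precooled mill. A much lower yield is expected.

How much target is lost relative to fresh milk is unknown. She should therefore first run paired depleted and undepleted portions, including clean milk and milk spiked before preservation. The change is justified if BLAST-confirmed target reads per million increase and plainly surpass the clean control. Each kit also needs a sequenced blank, or reagent-derived Pseudomonadaceae could be mistaken for successful enrichment.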